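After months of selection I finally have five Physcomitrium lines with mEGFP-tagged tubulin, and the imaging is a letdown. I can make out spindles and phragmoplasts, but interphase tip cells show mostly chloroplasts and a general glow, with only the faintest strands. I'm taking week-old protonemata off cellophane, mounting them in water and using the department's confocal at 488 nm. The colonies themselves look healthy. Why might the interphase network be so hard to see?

Most likely your reporter works, but single interphase microtubules are being lost against chlorophyll fluorescence and free tagged tubulin. Spindles and phragmoplasts pack many microtubules together, so they stand out anyway. I would work through these in order:

- Chloroplast signal may be leaking into the GFP channel. Collect only about 500 to 540 nm and image wild type at identical settings. Anything visible there is autofluorescence, which time gating can reduce if available.
- The mounting may be hurting you, since peeling and squashing stress tip cells. Grow protonemata for five to seven days in a thin layer of BCD agar in glass-bottom dishes, and image growing tips against the glass.
- Slow scanning blurs these dynamic filaments. Use a high-NA lens, 1 Airy unit and single planes at about one frame per second. Start just behind the apex, where microtubules converge and chloroplasts are scarce.
- Expression may be too high or low. Compare all five lines with wild type. Bright, smooth cytoplasm calls for a dimmer line, while signal barely above background calls for a brighter one.

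To check that the faint strands are real, add 10 µM oryzalin, which should remove them. If contrast remains poor, try a spinning disc, or oblique TIRF for microtubules near the surface, before considering remaking any lines.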